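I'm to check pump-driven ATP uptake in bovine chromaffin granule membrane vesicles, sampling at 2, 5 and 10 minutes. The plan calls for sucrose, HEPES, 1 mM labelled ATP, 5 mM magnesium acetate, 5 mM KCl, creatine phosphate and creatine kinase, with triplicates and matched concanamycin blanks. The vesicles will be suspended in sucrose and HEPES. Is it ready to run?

There's one salt recipe throughout, which makes me pause. A background ingredient can slow the very reaction it supports, and I'd never see that without varying it. But there has to be too much of it.

For these vesicles, too much chloride depends on ATP, because the optimum rises with the substrate. Past it, uptake collapses even though most of the membrane potential remains. So I'd be in trouble with a recipe borrowed from a different ATP level.

Mine pairs 1 mM ATP with 5 mM chloride, which is where the peak lies, and regeneration will hold the ATP there. Neither the magnesium nor the vesicles bring extra chloride. I'm also adding none of the inhibitors sulfate, phosphate or phosphoenolpyruvate. I'll run it as written and subtract the blank at each time.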